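Read hastily, a comparison in identical cultures says that stem-cell-derived lung alveolar cells are poor copies of primary ones. But the fibroblasts that primary cells need make the derived cells lose identity markers. Grown without them, the derived cells resemble primary cells more closely. I take from this that equal treatment can be unequal in its effects, and that a test then partly measures who it was designed for.

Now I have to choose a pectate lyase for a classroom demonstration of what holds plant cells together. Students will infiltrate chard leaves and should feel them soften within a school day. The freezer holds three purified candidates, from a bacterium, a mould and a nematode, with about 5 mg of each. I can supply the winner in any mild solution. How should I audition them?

My three enzymes are as unlikely to share requirements as those two kinds of cell. Borrowing one enzyme's buffer for all would be like giving everyone fibroblasts. A lyase that softens a leaf in five hours at its preferred pH can do almost nothing for days at another, so I could reject exactly the fast enzyme I need.

The cell biologists know what each population requires, whereas I must find out. I'll profile all three on polygalacturonate between pH 3.8 and 10, reading absorbance at 235 nm, and dialyze each into its best buffer. Then I'll infiltrate 0.4 mg/mL with equal calcium and feel the patches after five hours. Since my buffers also touch the leaf, each needs an adjacent dialysate-only patch. If that patch is damaged, I'll weaken the buffer or moderate its pH.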